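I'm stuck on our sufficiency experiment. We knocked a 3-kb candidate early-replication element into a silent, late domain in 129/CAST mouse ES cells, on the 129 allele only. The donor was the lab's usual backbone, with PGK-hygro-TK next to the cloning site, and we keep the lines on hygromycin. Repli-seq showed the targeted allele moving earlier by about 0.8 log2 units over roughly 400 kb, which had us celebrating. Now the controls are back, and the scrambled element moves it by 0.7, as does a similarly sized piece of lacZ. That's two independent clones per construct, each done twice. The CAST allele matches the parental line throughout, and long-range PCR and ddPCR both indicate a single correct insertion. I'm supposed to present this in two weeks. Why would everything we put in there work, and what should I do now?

The likeliest cause is PGK-hygro-TK, which all three insertions share. Check by sequence whether its promoter is mouse or human PGK. In mouse ES cells, mouse PGK can advance a late domain by itself, probably through the transcription it drives, whereas human PGK on a short transcript rarely does. Continuous hygromycin also selects for cells that keep the locus open. The extra 0.1 from your candidate is probably within clone variation, but the cassette could be masking real activity, so sufficiency is still untested.

Check the map today for loxP or FRT sites around the cassette. If they're there, take candidate and control lines off hygromycin, transiently express Cre or Flp, and add about 2 µM ganciclovir five days later. Confirm excision by PCR, since silencing TK or losing the 129 allele also gives resistance, then repeat Repli-seq. Without those sites, cut the cassette out with two Cas9 guides or rebuild with a removable one. Include an empty insertion and, ideally, a known early control element. If a marker must stay, use human PGK with a short, terminated transcript pointing away from any long gene, and confirm that a cassette-only line stays late.

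Meanwhile, grow cells off drug for a week and measure hygro RNA and allele-specific timing by BrdU-IP qPCR. A smaller shift implicates selection, but an unchanged one doesn't clear the cassette, because PGK may stay active.

Excised clones with sequencing will probably take four to six weeks. For the talk, show all three constructs as a reproducible, allele-specific advance independent of the test sequence, with excision as the deciding experiment. If the candidate then does nothing, try a larger fragment or combinations, since these elements can cooperate.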